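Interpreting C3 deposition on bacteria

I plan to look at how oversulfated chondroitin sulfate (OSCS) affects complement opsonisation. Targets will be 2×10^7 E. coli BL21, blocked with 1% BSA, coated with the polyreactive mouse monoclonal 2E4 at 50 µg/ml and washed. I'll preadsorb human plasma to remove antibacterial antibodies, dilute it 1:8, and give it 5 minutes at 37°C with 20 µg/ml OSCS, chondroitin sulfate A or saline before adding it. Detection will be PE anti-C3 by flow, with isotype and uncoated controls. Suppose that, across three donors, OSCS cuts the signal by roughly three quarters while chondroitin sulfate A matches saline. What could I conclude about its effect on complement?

You could conclude that OSCS strongly inhibits antibody-triggered C3 deposition in human plasma, most likely through the classical pathway, and that ordinary chondroitin sulfate A does not at the same dose.

Could OSCS simply be keeping the polyreactive antibody off the bacteria? That would be a serious possibility if they were added together, but 2E4 is already bound and washed before OSCS arrives. It would have to strip most of a multivalently attached coat, which is unlikely, whereas highly sulfated polysaccharides readily act on complement proteins. Agreement across three donors supports a reproducible effect, with the uncoated control establishing antibody dependence. Identifying the affected complement step would be a separate experiment.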